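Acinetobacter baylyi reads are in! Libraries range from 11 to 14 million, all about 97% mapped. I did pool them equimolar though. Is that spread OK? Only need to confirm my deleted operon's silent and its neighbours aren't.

Yes, that spread is fine. Equimolar pools always vary a little through quantification and pipetting, and 11 to 14 million is tight. Normalization handles the difference, and the depth is ample for your check.

1. Compare normalized counts for the operon and its neighbours between mutant and parent, if you sequenced it. The deleted genes should be at or near zero, with the neighbours at similar levels in both.
2. Open the alignments in IGV against the wild-type reference and look for a clean coverage gap at the deletion. Any retained gene ends can explain leftover counts.
3. While there, look at the downstream gene, since an inserted marker's promoter can raise its expression, and losing the operon's promoter can lower it.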